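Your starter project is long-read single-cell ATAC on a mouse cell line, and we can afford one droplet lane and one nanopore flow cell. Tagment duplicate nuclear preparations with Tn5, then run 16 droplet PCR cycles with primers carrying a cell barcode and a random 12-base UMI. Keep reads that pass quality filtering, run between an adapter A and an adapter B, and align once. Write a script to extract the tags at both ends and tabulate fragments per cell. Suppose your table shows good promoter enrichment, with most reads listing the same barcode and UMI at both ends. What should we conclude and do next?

Matching cell barcodes make sense to me, since both ends were primed in the same droplet. Matching UMIs do not. The A and B ends get their tags from separate primer molecules, and two random 12-base sequences should agree about once in 17 million pairs. Sixteen PCR cycles can produce many reads sharing a tag, but they should not make opposite ends of one read agree.

Could the molecules really carry a copied tag? A fragment with the same adapter at both ends could fold into a panhandle and possibly copy its own tag, but I kept only reads running from A to B. A hairpin product, or a template and its complement read together, would also repeat the UMI. Those should have matching outer adapters and align twice, so my filters should remove them. Chimeras and sequencing errors would create disagreement. A badly impoverished UMI pool could give matches, but one sequence would have to dominate, which would be obvious in the table.

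That leaves my script as the likeliest cause. If I take the first bases of a read, then reverse-complement it and take the last bases, I have examined the same physical end twice. A reused variable would do the same thing. I cannot yet be sure of the bug, but promoter enrichment offers no reassurance, because it depends on the inserts and would survive completely wrong tags. The barcode agreement is now suspect too, and could be hiding chimeras that distort my fragments per cell.

For now I will conclude only that the library looks like ATAC in aggregate, and spend nothing at the bench. I will pull about 50 supposedly matching raw reads and mark the adapters, barcodes and UMIs by hand, comparing their positions with those my script used. If the raw ends differ, I will fix the extraction and rebuild the table from the existing data. Only if they truly match will I question the primers and library chemistry.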